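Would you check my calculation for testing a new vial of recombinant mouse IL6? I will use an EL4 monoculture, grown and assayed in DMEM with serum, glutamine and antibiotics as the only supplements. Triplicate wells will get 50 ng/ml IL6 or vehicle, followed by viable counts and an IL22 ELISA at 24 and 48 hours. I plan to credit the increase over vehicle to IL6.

Subtracting a baseline removes what the medium does alone, but leaves any effect that depends on the stimulus too. This matters when EL4 medium contains IL7, which heightens IL6-induced IL22 without inducing it independently. Your recipe has no added IL7, and there are no feeder cells to supply it, so your calculation is appropriate.

Seed all wells from one suspension, and match the vehicle to the IL6 diluent, including any carrier protein. Your dose is suitable, since 50 ng/ml IL6 induces IL22 in EL4 cells without another added cytokine. The line also grows without IL7, so there is no reason to introduce it.

At each harvest, check that the cells are healthy and read the supernatants within the ELISA's standard range. Divide the amount of IL22 in each well by its viable count, then subtract the vehicle mean from the treated mean for that time point. Go ahead with the two conditions, and report the difference, with its variability, as the response to this vial of IL6.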